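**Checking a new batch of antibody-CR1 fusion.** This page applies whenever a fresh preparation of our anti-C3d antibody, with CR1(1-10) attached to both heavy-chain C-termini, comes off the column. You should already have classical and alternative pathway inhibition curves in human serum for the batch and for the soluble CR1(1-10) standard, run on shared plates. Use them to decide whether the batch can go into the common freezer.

1. Divide the standard's molar IC50 by the batch's for each pathway separately, because the two ratios normally differ.
2. Expect about 6-12 in the alternative pathway, provisionally accepting 4-15. Counting domains underestimates this ratio, probably because the paired units bind neighboring C3b molecules.
3. Expect about 2 in the classical pathway, provisionally accepting 1-3, because the units merely add there.
4. Hold any batch with an alternative ratio of 1-3 and check for clipping, since lost bivalency can pass classical testing.
5. Refine both windows with verified batches, because these starting limits are judgments.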